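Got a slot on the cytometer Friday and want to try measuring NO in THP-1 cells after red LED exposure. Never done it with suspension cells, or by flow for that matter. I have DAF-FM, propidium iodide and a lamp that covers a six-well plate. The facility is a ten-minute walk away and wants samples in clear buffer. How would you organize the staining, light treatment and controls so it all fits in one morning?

I'd load one batch of cells, split it, irradiate in your lab, and carry everything over together. Allow about three hours, including 45 minutes on the cytometer. Loading before exposure matters because NO is short-lived, while the fluorescent product accumulates and should survive the walk.

Make sure your dye is the diacetate form, which enters cells. Start with about 10 million cells, spin at 300 g for five minutes, and set some aside unstained. Load the rest at a million per mL with 2 to 5 µM dye for 30 minutes at 37 °C in serum-free, phenol red-free HBSS with calcium, magnesium and HEPES. Include 8 mM sodium pyruvate, since the red light response can depend on the fuel in the buffer. HBSS's glucose may be enough for THP-1, which you can check on a later run with and without pyruvate. Wash, resuspend at half a million per mL in the same buffer, and rest for 20 minutes in the dark.

Put 2 mL per well into three wells on each of two plates, one for light and one for a foil-covered sham at the same temperature. Use one dose this time. Around 5 J/cm² is a reasonable start, which takes just over eight minutes at 10 mW/cm². Meanwhile, treat a spare loaded aliquot with 100 µM fresh DEA NONOate as a positive control, borrowing a donor if necessary. You also need unstained cells, DAF-FM alone (donor-treated is best), and PI alone. For the last, heat half an unloaded aliquot at 65 °C for five minutes and mix it back.

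Twenty minutes after exposure, transfer everything to tubes on ice and keep them dark. They are already in clear buffer, so skip further washing, and don't fix them. Add PI at 1 µg/mL about five minutes before running.

Read DAF-FM in the FITC channel, setting the gain so the donor sample stays on scale, and compensate with the single stains. Gate on cells, singlets and PI-negative events, collect at least 10,000, and compare median fluorescence. Alternate sham and light tubes, then rerun the first to check drift. The wells are technical replicates, so treat Friday as one experiment.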